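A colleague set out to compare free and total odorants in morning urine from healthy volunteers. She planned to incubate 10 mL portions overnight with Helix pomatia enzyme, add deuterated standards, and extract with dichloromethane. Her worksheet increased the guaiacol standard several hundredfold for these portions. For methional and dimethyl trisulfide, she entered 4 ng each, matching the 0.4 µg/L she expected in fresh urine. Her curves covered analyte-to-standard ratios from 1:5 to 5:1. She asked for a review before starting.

Any treated sulfur concentrations reported from this worksheet would probably be extrapolations. With 4 ng of standard in 10 mL, the curves end at 2 µg/L. She should expect about 4 µg/L of methional and 6 µg/L of dimethyl trisulfide, because the treatment raises them roughly tenfold and fifteenfold. She allowed for guaiacol because phenols are known to be conjugated, but the absence of such a group does not mean that a compound will stay level.

The main correction is to put about 40 ng of labeled methional and 60 ng of labeled trisulfide into each digest after incubation. Fresh urine should keep its own, weaker mixture.

She should try these amounts on a few volunteers' samples first, since the typical increases are not firmly established and individuals vary widely. Her target is a ratio near 1:1, and any sample beyond the curve needs repeating with a new spike. Diluting the finished extract would leave the ratio unchanged.

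Finally, she should label the extra sulfur odorants "released or formed by treatment," as their precursors have not been identified.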